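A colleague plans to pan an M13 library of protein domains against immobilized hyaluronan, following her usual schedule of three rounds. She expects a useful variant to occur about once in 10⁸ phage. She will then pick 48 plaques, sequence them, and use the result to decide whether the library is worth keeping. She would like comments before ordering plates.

Schedule at least six rounds, and don't discard the library over early negatives. With T7 on mucin, a fucose-binding clone of that rarity takes six or more to reach about 10%, leaving it almost certainly unseen at round three. Whether M13 on hyaluronan is similarly slow isn't established. She should seed a known binder into insertless M13 at several ratios, including one in 10⁸, pan as usual, and track its approach to 10% by plaque PCR every round. Unknown variants could lag behind it, so order plates for eight rounds, and more if the control needs them.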